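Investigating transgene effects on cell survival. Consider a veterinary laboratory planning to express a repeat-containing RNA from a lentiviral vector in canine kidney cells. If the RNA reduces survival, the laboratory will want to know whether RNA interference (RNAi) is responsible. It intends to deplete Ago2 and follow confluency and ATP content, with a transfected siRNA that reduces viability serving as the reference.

Include a seed-acting shRNA expressed in the same way as the test RNA, and interpret it first. In human colon cancer cells, Ago2 loss prevents the toxicity of transfected siRNAs while vector-expressed shRNAs retain theirs. An inactive siRNA therefore does not establish that an expressed RNA has lost access to RNAi. One possible reason is that sustained expression allows use of the other Argonautes, since seed-based repression requires no slicing. Results differ among laboratories, and in canine cells the mismatch should be treated as possible and checked within the experiment.

Use reagents matched to canine Ago2 and a guide that reduces viability in these cells, starting from these conditions:

1. Reverse-transfect 150,000 cells per well of a 24-well plate with Ago2 or control siRNA pool at 25 nM.
2. Transduce 48 hours later in 8 µg/ml polybrene. Apply test or empty-vector virus at 50% by volume, and seed-acting or scrambled shRNA virus at MOI 3, in separate wells.
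3. Wait 48–72 hours, select for 48 hours in 2 µg/ml puromycin, and reseed in quadruplicate.
4. Reverse-transfect parallel depleted and control cultures with 10 nM seed-acting or non-targeting siRNA. Use the hairpin's guide, and include seed mutants in both formats, to separate delivery from sequence.
5. Verify depletion by western blot 96 hours after the initial transfection.
6. Record confluency every 4–6 hours. Assay ATP 96 hours after step 4 for siRNAs and 120 hours after reseeding for vectors.

Rescue of the test RNA supports RNAi. When the hairpin stays toxic, an unrescued test RNA neither proves nor excludes it. Even a matched hairpin is an imperfect proxy, as identically delivered shRNAs can differ in Argonaute dependence. The laboratory should cite persistent toxicity of its repeat RNA as evidence against RNAi only when the same depletion rescues the hairpin.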